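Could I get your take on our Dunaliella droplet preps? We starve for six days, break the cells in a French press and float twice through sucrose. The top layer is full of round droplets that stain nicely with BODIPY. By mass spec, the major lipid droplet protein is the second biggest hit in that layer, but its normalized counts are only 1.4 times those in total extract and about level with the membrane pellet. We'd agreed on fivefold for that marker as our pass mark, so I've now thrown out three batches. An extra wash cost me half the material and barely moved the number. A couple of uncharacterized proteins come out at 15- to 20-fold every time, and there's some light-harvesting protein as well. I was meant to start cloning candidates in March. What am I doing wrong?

Probably nothing, apart from trusting that pass mark. In starved, harshly broken algae, a real coat protein can be abundant in a usable prep yet unenriched over any control. Intact droplets with the marker as second biggest hit suggest the flotation works, so stop discarding batches and skip the extra wash. Why the ratio stays low is uncertain, but there are three plausible causes:

1. Much of the marker may be outside the floated layer, shed during pressing, on ER or on droplets trapped in the pellet, which fits its level there. Stain the pellet with BODIPY and blot the fractions if you have an antibody. If droplets are trapped, lower the press pressure or resuspend and refloat.
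2. Spectral counts saturate for abundant proteins, compressing their ratios. Ask for intensities from the existing runs and see whether the ratio rises.
3. Thylakoid fragments may dilute the droplet protein. Some light-harvesting protein is usual, and it matters mainly if it isn't depleted relative to total extract. In that case, try gentle osmotic lysis, since Dunaliella has no wall.

I'd pass batches on intact, stained droplets and an abundant marker, with triacylglycerol per unit protein and chlorophyll depletion against total extract as supporting checks. The data from your rejected batches should still serve as replicates.

Go ahead with cloning in March. Set aside obvious contaminants and rank by length-normalized counts in the droplet layer, including a few abundant, unenriched proteins. Your two uncharacterized proteins go first if they're also abundant and beat the membrane pellet, since high ratios alone are weak evidence. Check candidates for chloroplast transit peptides, because Dunaliella's carotene-rich plastid globules float too, and let localization settle which droplets they sit on.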